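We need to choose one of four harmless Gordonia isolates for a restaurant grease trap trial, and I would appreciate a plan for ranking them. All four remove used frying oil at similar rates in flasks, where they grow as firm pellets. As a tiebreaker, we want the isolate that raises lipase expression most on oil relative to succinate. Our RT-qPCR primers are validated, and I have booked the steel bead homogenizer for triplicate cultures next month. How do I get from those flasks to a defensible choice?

Your ranking depends on getting intact RNA from every isolate, so cancel the homogenizer. Steel beads usually give degraded RNA or nothing from Gordonia, and uneven damage could pass for a difference in expression. Beating harder will not fix that. A large excess of lysozyme followed by a silica column works almost every time, despite the waxy envelope.

1. Pilot the procedure with each isolate on both substrates and estimate the usable fraction, p. If failures are independent, four flasks supply at least three preparations with probability p⁴ + 4p³(1 − p), about 95% at p = 0.9. Grow five if p is closer to 0.8.
2. Collect about 10 mg of wet biomass per flask and remove the liquid.
3. Wash the dense oil-grown pellets with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl, and drain them.
4. Digest in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, with no SDS. This step matters most, so keep the full dose and time.
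5. Add your silica kit's lysis buffer and purify as directed. Do not swap in TRIzol, which generally fails after lysozyme.
6. Apply DNase, and check for residual DNA with controls lacking reverse transcriptase.
7. Look for roughly 120–490 ng/µL in 50 µL, A260/280 above 1.8 and A260/230 of at least 2.0. On a gel, the 23S band should be about 1.4–1.5 times as bright as the 16S band. Replace samples with smears or ratios of 1 or less.
8. Normalize lipase to stable reference genes, calculate each isolate's oil-to-succinate fold change, and rank the isolates with confidence intervals.

Strong induction should remain visible, but nobody should assume that transcripts stay constant during digestion, as this is unmeasured. If the leaders are close, check against cells stabilized at harvest before choosing between them.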